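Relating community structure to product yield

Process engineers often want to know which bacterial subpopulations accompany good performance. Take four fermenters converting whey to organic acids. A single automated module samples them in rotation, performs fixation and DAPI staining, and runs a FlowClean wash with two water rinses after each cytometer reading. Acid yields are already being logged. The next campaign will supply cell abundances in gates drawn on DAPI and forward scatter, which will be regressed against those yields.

Most analysts would begin by running the cleaner at bottle strength and fitting every gate. The regression, however, assumes that gate membership reflects biology. Undiluted FlowClean can move cells within the fingerprint while removing hardly more of them from the tubing than water does. Distortion is also possible at 10%. Residues of its protease and detergent are the suspected cause.

The decisive step therefore precedes data collection. Combine 20 mL FlowClean with 1,980 mL ultrapure water, send this 1% solution over every sample-contacting surface after each reading, and rinse twice with ultrapure water.

Plan the analysis around a remaining carryover of some 1–4%, as 0.1% is beyond this wash. Flag any gate whose cell concentration is only a few percent of that in the fermenter sampled just before, and see whether the yield relationship survives without those values.

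Sticky reactor material may behave differently from the few species behind this advice. Beforehand, interleave about ten samples with processed water blanks, express each blank's concentration as a percentage of its predecessor's, and confirm that gate positions agree with manual preparations.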